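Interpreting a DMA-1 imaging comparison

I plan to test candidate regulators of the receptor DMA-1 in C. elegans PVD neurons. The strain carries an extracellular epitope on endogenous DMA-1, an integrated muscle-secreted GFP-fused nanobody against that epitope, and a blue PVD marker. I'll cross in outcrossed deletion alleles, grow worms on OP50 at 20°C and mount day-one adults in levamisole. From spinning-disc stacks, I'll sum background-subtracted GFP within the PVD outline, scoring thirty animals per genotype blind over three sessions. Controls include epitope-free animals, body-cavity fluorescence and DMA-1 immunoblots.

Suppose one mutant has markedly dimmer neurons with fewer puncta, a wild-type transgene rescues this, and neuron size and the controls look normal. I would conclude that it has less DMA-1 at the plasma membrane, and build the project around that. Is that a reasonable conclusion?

It helps to follow one nanobody molecule after it leaves the muscle. It diffuses through the extracellular fluid and binds DMA-1 on the PVD surface, but it probably stays attached when the receptor is internalised. Its GFP can then keep fluorescing in early and recycling endosomes until acidity or degradation extinguishes it. Because labelling continues throughout development, the signal inside an adult PVD outline combines current surface receptor with material taken up earlier, and many puncta may be endosomes.

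A dimmer neuron with fewer puncta could therefore have less surface DMA-1, but it could also have defective endocytosis. In that case, the bright internal pool would shrink while the plasma membrane retained normal or even increased receptor, spread thinly enough to be hard to see. Faster delivery to acidic compartments could also dim the neuron without changing the surface pool.

Your controls deal well with other explanations. Normal body-cavity fluorescence argues against poor nanobody supply, epitope-free animals address nonspecific uptake, and normal neuron size makes lost membrane area unlikely. Rescue ties the phenotype to the gene, while immunoblots argue against a large change in total receptor. None of these locates the fluorescence, however. Brief levamisole exposure is shared across genotypes and is unlikely to explain a marked difference in accumulated label.

Before building the project on this, I would add one measurement that isolates the surface pool. In mutant and wild-type animals carrying tagged DMA-1 but lacking the secreted nanobody, inject dye-labelled nanobody into the body cavity and image promptly, keeping the worms chilled to suppress uptake. Reduced initial binding along the dendrites would support your interpretation, whereas normal or increased binding would point towards altered uptake or subsequent processing. I am fairly confident that internalised label contributes to your present signal, though unsure how much. For now, conclude that the mutant accumulates less fluorescent nanobody in PVD, because calling this reduced surface DMA-1 risks getting the direction wrong.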